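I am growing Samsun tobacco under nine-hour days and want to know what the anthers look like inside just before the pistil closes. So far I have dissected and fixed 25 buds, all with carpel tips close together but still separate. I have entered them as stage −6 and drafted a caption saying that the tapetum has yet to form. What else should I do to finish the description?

Reading anther anatomy from the staging table assumes that carpels close before the tapetum forms, but they close too slowly for that. Under short days, expect the inner tapetum about two days before fusion. Your buds probably have it already, without the outer tapetum.

Section each bud and score fusion, inner tapetum and outer tapetum independently. Add younger and older buds, measure pistils in section, and plot all three scores against length. That timing rests on one cultivar, so write the caption from your own Samsun plot.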